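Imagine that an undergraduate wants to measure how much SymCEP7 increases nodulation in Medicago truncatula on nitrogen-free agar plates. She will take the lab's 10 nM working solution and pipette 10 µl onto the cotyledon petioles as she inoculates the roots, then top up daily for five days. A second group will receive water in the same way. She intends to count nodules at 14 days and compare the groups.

She should run the experiment as written.

Question 1: When does SymCEP7 on petioles reduce nodule number?

Answer: It does so in plate-grown Medicago when the 1 µM root dose is carried over to the shoots.

Question 2: Does that apply to her plants?

Answer: No. Her solution is already 10 nM, within the promoting range of 10 pM to 10 nM, and starting at inoculation is early enough.

Question 3: How should she read her counts?

Answer: She should report the difference from the water group as the peptide's effect.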